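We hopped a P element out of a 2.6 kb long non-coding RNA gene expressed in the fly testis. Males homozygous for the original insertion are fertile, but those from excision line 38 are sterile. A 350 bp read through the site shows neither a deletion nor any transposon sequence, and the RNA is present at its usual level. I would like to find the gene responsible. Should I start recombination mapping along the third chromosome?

Finish checking your own gene first. A few bases may have been gained or lost 1–2 kb from the site, escaping your read while leaving RNA abundance normal. From sterile homozygotes and the original insertion stock, amplify overlapping fragments spanning the promoter, the full transcript and at least 2 kb in both directions. Sequence even those that look normal on a gel. Keep any difference from the parent, and verify it by independent PCR. Such cases are thinly documented, so also test male fertility over a spanning deficiency before mapping elsewhere.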